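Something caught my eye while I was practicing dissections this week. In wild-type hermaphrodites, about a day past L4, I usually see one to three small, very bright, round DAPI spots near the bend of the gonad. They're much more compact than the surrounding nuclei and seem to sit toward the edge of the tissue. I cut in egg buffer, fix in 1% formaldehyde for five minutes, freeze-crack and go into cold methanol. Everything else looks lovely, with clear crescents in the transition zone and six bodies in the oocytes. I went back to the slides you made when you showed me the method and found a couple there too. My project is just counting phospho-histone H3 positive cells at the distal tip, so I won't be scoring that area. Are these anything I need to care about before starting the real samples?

No, those are almost certainly normal apoptotic germ cells. Healthy hermaphrodites cull many germ cells in late pachytene, near the bend. Their chromatin condenses into bright, round spots, and the surrounding sheath cells engulf them, which explains their position at the edge. One to three per arm is typical at that age.

They won't affect your phospho-histone H3 counts at the distal tip, and the crescents and six bodies suggest your preparations are good. Go ahead with the real samples, keeping the time past L4 and the temperature consistent, since both affect mitotic counts.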